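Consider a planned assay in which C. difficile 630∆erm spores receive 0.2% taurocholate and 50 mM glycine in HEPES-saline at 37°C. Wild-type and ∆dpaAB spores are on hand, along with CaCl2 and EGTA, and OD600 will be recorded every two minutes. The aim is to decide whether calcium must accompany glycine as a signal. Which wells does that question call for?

Calcium comes from supplements, spore stores and trace background. Omission removes the first, and ∆dpaAB removes the second. These spores still germinate, so both sources are dispensable.

EGTA also strips the background, inhibiting germination at just 2–10 µM. Every calcium-dependent process loses its supply together, so the block cannot isolate a co-germinant role.

Two experiments follow. For depletion, find the lowest EGTA dose that largely blocks germination and compare no addition, EGTA, equimolar CaCl2, and both. For omission, run ∆dpaAB in ordinary buffer and call it "no added calcium."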